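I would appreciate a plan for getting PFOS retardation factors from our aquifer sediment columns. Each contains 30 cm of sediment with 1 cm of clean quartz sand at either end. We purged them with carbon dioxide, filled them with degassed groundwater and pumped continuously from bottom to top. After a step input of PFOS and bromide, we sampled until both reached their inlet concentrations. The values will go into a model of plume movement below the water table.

Sand end layers would need attention if they drained, because PFOS accumulates at air-water interfaces and even a centimetre can then delay it substantially. Your columns run full of degassed water, so those interfaces are absent, and the quartz itself sorbs little.

Use the standard analysis. Correct for the water held in the tubing and end layers, then fit the bromide curve for velocity and dispersion. Hold those fixed while fitting the PFOS retardation factor. You can attribute the extra delay to the sediment and use it in your saturated plume model.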